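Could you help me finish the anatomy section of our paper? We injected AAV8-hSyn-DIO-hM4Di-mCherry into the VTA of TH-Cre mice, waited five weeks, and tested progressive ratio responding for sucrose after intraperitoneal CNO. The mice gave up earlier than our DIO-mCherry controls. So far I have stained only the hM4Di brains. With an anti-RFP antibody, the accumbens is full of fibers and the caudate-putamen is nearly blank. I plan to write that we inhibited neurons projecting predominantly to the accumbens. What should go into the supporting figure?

The most useful panel will come from the control brains you have not stained. Your current images show where the receptor accumulates. Axons can carry too little fusion protein to detect, even with anti-RFP, and still lose output when CNO inhibits their cell bodies. This makes an experiment look more selective than it was, so even "predominantly" is premature.

Here is how I would build the figure.

1. Use the DIO-mCherry mice for the projection map, provided that serotype, promoter, titer, volume, coordinates and expression time were comparable. Otherwise, co-express the receptor with a cell-filling GFP in new mice and compare the two labels within each brain.
2. Show the midbrain for both constructs. They should label similar populations. Inspect the substantia nigra closely, because spread there could itself explain dorsal fibers.
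3. Put matched accumbens and caudate-putamen sections through the same staining run and microscope settings. If the free reporter reaches further, describe that whole territory as potentially affected. If the maps agree, you have support for preferential accumbens targeting.
4. To assign the motivational effect to accumbens-projecting cells, inject a retrograde Cre-dependent Flp vector into the accumbens and a Flp-dependent hM4Di vector into the VTA, then rerun the task. Any branches those cells send elsewhere are still exposed.
5. To call the caudate-putamen spared, record dopamine release there with and without CNO. Finding labeled axons would tell you only that inhibition was possible.

The evidence for narrower fusion labeling is qualitative and comes from separate animals. Trafficking is the likely explanation, although expression level and injection differences may contribute, so let your own comparison guide you.

If you must submit with the present images, write: "Receptor immunoreactivity was strong in the accumbens and weak in the caudate-putamen. Since the fusion may not reveal all axons and CNO was given systemically, dorsal projections may also have been inhibited."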